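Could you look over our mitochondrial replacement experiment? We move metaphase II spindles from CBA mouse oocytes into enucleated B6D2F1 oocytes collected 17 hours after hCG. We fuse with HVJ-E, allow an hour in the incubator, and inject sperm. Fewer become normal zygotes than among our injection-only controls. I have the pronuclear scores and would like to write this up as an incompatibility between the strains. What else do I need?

Reporting incompatibility now could blame the strains for a timing problem. Aspiration and fusion can activate oocytes even with HVJ-E, letting meiosis resume during that hour without sperm.

Inject the intact recipient first, away from its spindle. Move it straight into 2.5 µM cytochalasin B for 5–10 minutes, exchange spindles, fuse promptly, and wash thoroughly. The fraction with two pronuclei and a second polar body may then approach your controls. Findings differ between laboratories, so run both orders alongside injection-only controls, matching session and oocyte age, before interpreting the deficit.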